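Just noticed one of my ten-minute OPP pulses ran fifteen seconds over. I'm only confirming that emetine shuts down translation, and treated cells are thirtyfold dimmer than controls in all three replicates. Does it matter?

No, it doesn't matter. Fifteen seconds on a ten-minute pulse adds about 2.5% to the labelling, which is negligible beside a thirtyfold difference seen in all three replicates. Keep the sample, note the actual time in your records, and take the result as confirmation that emetine shut down translation.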